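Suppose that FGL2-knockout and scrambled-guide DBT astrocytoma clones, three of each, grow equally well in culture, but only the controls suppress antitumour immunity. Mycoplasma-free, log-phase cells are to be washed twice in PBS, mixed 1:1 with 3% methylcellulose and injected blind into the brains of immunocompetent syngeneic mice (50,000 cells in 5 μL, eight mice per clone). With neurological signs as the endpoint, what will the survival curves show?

Let's follow the cells into the brain. The PBS washes remove serum proteins that could provoke immunity, along with secreted FGL2, which the controls will simply make again. PBS also leaves cells unfed, but a short wait costs little viability.

Next we add methylcellulose, at 1.5% final. Its viscosity slows settling in the syringe and limits reflux along the needle track. Could it also shelter the cells from immune attack? We are injecting only about 75 μg of uncrosslinked polymer, and it would have to exclude leukocytes for weeks, whereas a growing tumour soon extends beyond the deposit. Could the polymer and needle injury instead inflame the site enough to cause rejection everywhere? That is unlikely from a mild, local insult against 50,000 aggressive syngeneic cells, and both arms receive it equally.

With equal intrinsic growth, we are left with the immune difference, so we expect the curves to separate clearly. All three control groups should fall steeply as neurological signs develop, at roughly three to five weeks. The three knockout groups should survive substantially longer, probably with plateaus of mice that reject their tumours, although the facts given don't fix the height of those plateaus.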